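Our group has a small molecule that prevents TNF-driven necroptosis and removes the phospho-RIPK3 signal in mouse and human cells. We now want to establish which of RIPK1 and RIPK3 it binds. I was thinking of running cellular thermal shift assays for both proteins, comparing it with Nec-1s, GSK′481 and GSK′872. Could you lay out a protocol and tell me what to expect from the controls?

Decide RIPK3 binding with recombinant protein, and use the cellular assay for RIPK1 engagement. GSK′872 binds and inhibits purified RIPK3, yet you should expect its cellular curve to overlap with vehicle in both species, even at 20 µM. Relying on that assay could make a dual inhibitor appear RIPK1-selective. Losing phospho-RIPK3 does not settle matters, since upstream RIPK1 inhibition also removes it.

1. Obtain both kinase domains for each species. Mix 6–12 µg protein with SYPRO Orange in 25 µl. Add vehicle or threefold dilutions of your compound from 30 µM, with 30 µM GSK′872 as the RIPK3 control. Heat from 25 to 80 °C at 1 °C per minute.

2. Cut each trace after its peak and fit a Boltzmann sigmoid to obtain the melting temperature, Tm. Subtract the vehicle value and fit ΔTm = ΔTmax × C/(K + C), where C is concentration. K is an apparent affinity and may exceed the enzymatic IC50 more than tenfold.

3. Confirm by ATP-site competition or ADP detection. For ADP detection, start with 10 nM RIPK3 or 200 nM RIPK1 and 10 µM ATP for four hours. Let 1 µM GSK′872 define complete RIPK3 inhibition.

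4. Treat cells with 20 µM compound for one hour, heat for three minutes across 44–52 °C and blot soluble RIPK1. Expect stabilization by Nec-1s in mouse cells and GSK′481 in human cells.

5. If you also blot RIPK3, begin with 49–57 °C for mouse or 45–53 °C for human, then recenter on your vehicle curve. Pursue a reproducible shift, but conclude nothing from its absence.

If GSK′872 shifts and inhibits purified RIPK3 while your molecule does neither, yours probably does not target that domain.

The missing cellular shift is unexplained and rests on limited blotting data that could hide small effects. Another ligand that reliably shifts RIPK3 in your cells could serve as a control.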